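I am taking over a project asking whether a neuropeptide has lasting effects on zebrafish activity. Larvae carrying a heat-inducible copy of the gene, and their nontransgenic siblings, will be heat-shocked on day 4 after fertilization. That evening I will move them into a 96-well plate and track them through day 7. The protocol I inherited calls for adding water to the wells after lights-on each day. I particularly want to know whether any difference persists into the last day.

A fading baseline could hide a lasting effect. Larvae behave more robustly, for longer, in sealed plates than in refilled open ones, with no obvious harm. I suspect the open wells' daily concentration and dilution of salts is to blame. Optical adhesive film is workable over my days 4 to 7, provided I load spares and exclude wells with bubbles. To see whether it helps here, I will record heat-shocked siblings both ways throughout. If sealed larvae have equal or better survival, final-day activity and day/night contrast, with tolerable well losses, I will seal.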